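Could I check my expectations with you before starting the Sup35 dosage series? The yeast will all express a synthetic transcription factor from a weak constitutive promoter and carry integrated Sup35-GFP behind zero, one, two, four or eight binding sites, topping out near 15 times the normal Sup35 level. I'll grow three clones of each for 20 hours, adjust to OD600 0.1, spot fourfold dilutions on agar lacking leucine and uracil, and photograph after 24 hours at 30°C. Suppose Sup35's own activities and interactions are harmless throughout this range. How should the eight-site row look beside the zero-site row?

I'll start with what a spot assay relies on. It was built around ordinary budding yeast, for which equal optical density means roughly equal numbers of viable, separate cells, and all strains can grow equally well on the medium. Clumping, enlarged cells or unequal markers would undermine that. Here the strains share a background and, as described, differ only in binding-site number, so the zero-site strain has the same selection markers. With Sup35's own effects assumed harmless, I see no reason for colony-forming units per OD to shift by anything approaching a fourfold step.

Could simply making so much fusion protein slow growth? As a rough estimate, native Sup35 is around a tenth of a percent of cell protein, so fifteen times that, with GFP attached, is perhaps one to a few percent. I'd expect a growth cost of similar order. Over roughly twelve doublings on the plate, a 3% cost loses about a third of a doubling, leaving around 20% fewer cells per colony, which is hard to see in a photograph. Mimicking a whole dilution step would take two lost doublings, or a slowdown of roughly 15 to 20%. Adjusting the OD also removes any difference in yield from the preculture.

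I also wonder about the activator tying up transcription machinery. However, it is weakly expressed in every strain, and eight sites at an integrated promoter add only about one active gene's demand among thousands.

I therefore expect the eight-site row to look essentially like the zero-site row, with growth out to the same dilution and similar spot density and colony size in all three clones. The most dilute spots may be faint at 24 hours, but they should be similarly faint in both rows.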